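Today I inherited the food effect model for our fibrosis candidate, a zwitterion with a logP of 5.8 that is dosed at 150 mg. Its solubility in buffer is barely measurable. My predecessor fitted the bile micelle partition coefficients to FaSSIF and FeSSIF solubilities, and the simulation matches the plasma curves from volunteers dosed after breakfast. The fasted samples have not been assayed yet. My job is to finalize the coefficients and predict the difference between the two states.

The breakfast match is tempting, but permeability-limited absorption would fit even with wrong coefficients. Our media contained no fatty acid, and oleic acid might halve fasted solubility. We would then predict too much fasted exposure and too little food effect. There is only one compound's precedent, so I should measure it.

I will run both standard media beside versions with oleic acid and cholesterol, adding 0.53 and 0.027 mg/mL to FaSSIF and 6.5 and 0.72 mg/mL to FeSSIF. I need pH 6.5 for fasted, and pH 5, 6.5 and 7 for fed, where the shift could go either way.

Each pair gets its own fit to S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), since nothing there represents composition. S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B is bile salt molarity, and W is 55.6 M. I will start from fasted pH 6.5 and fed pH 5, then check all residuals.

I will report both states under both sets, favouring the supplemented set until the fasted samples can test it.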